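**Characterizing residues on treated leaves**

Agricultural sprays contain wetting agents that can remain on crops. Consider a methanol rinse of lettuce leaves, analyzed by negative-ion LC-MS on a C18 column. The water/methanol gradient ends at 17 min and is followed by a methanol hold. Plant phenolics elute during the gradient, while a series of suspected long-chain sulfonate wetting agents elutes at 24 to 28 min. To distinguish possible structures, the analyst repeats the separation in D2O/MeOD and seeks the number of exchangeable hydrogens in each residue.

A hasty comparison could report the wetting agents as lost and list their displaced peaks as new compounds. Surfactants with a polar head and long apolar tail can elute up to about 10 min earlier in D2O/MeOD if they normally emerge during the hold, forming sharper peaks near the gradient's end.

Acquisition and matching for all hold peaks should therefore begin two minutes before the gradient finishes and continue beyond the normal time, since some do not shift. Here that means about 15 to 30 min, with 17 to 20 min examined first. The phenolics can start with ±0.4 min.

Build an inclusion list by adding (n−1) × 1.00628 to each normal m/z, for n hydrogens on O, N or S. Isolate about 1 m/z and exclude carbon-13 peaks, 0.0029 Da below a deuterium shift. Establish pairs through accurate mass, corresponding fragments and consistent movement within the series.

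Evidence is limited to one laboratory and column type. Measure late surfactant standards in both eluents, and check them in the leaf rinse, before narrowing the windows.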